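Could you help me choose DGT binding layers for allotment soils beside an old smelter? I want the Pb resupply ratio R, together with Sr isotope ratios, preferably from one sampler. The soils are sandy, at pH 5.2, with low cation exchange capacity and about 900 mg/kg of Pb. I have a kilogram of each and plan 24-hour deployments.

People usually fear collecting too little Pb in a day, but that is chiefly a difficulty in uncontaminated soil, and yours is heavily contaminated. Think instead about what each candidate leaves behind when it binds a metal. A resupply measurement assumes that the device does nothing but remove solute. If it also changes the chemistry that holds the solute on the solids, you measure a response to that treatment.

The tempting choice for both elements is TK100, which releases protons as it binds cations. Your sand has little capacity to absorb them, so you could report a generous natural supply of Pb where there is only a trickle.

Use two samplers. TK100 yields Pb concentrations and R values roughly three to ten times those from Chelex, probably because the acid frees sorbed Pb, and soils like yours are likely to lie toward the upper end. Calculate R as the Chelex DGT concentration divided by the soil solution concentration. Take Sr and its isotope ratios from TK100, since Chelex reads Sr about 5–30 times lower. Run the two with the same moisture, temperature and duration.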